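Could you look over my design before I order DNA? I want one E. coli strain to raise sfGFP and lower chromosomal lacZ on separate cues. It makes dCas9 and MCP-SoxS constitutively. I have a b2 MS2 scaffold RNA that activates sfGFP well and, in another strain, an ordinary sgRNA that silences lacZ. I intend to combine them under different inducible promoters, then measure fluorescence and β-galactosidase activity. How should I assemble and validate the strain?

Move the lacZ spacer onto the b2 scaffold, so that both guides carry the same single 3′ MS2 hairpin. Ordinary sgRNA appears to outcompete scaffold RNA for dCas9. Combining your existing parts could therefore remove much of the sfGFP activation whenever you silence lacZ, although each works well alone.

The activator's share of dCas9 is roughly Ka·A/(1 + Ka·A + Kr·R), where A and R are the free activating and repressing guide concentrations, and Ka and Kr are their affinities. If Kr is much larger than Ka, a little sgRNA is enough to displace the activator. Matching scaffolds should even out the contest.

1. Let position set each guide's job. Keep the activator about 81 bases upstream of the sfGFP transcription start, and place the repressor downstream of the lac promoter. There it should block transcription despite recruiting SoxS.
2. Provide enough MCP-SoxS for two guides. Watch the baseline as you raise it, because background may climb along with activation.
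3. Express both guides moderately from tight promoters, since matched guides can still saturate dCas9.
4. Read both outputs with neither guide induced, each alone and both, keeping lac induction constant. Confirm that the rebuilt guide still silences lacZ.
5. Repeat with a repressing guide that has no binding site. Inducing it should leave sfGFP activation unchanged. If activation falls, lower repressor expression and recheck silencing.
6. Compare the uninduced lacZ level with that control. Lower activity with the targeting guide suggests leak and calls for a tighter promoter.

Do not rely on extra dCas9, which is predicted to help only partly and is toxic at high levels. Trimming four bases from the sgRNA spacer can ease indirect interference, but is unlikely to suffice if you later aim both guides at one gene.

The affinity gap has not been measured, and some labs' mixed-scaffold circuits work, so let these controls decide for your strain.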